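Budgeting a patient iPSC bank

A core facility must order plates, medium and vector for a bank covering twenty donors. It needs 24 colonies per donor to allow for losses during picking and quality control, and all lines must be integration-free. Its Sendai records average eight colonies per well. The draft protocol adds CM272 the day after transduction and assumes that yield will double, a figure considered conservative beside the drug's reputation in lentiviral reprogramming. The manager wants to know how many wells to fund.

Colonies arise when cells receive reprogramming factors for long enough to become pluripotent. Sendai maintains that supply by replicating its RNA. CM272 improves the factors' access to chromatin, but it also induces type I interferon response genes, which probably restrict the vector. Because the drug cannot reprogram cells alone, adding it after transduction can leave no colonies at all. Even a cautious multiplier is therefore unsafe, and spare wells would share the same failure.

Build the budget in this order.

1. Settle the vector before costing anything. If the facility keeps Sendai, remove CM272 from production. Pretreatment followed by washout is not an established alternative, since it is untested and antiviral genes are induced within 48 hours.

2. Calculate wells per donor as colonies required divided by untreated colonies per well. Here, 24 divided by 8 gives three wells, or sixty for the bank. Add the facility's normal reserve for poor donors.

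3. If the drug is wanted, cost an episomal protocol separately. Treat after transfection, beginning at 200 nM for 48 hours, and titrate for lower H3K9me2 relative to total H3 without slowed growth. A gain of roughly threefold is plausible, but it applies to the episomal baseline, which must be measured.

4. Keep any exploration of Sendai with CM272 outside the production count. Measure OAS1, MX1 and MX2 in treated fibroblasts, and take a rise as a warning of possible total loss. Use about three wells per arm, following vector RNA and viability through the first week. Loss of RNA from healthy cells suggests restriction rather than toxicity.

5. Near day 30, divide colonies by cells seeded and compare with vehicle for the same donor and vector before revising the order.

Evidence for the incompatibility is limited, and the role of interferon remains unproven. The pilot lets the facility check it without risking the bank.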